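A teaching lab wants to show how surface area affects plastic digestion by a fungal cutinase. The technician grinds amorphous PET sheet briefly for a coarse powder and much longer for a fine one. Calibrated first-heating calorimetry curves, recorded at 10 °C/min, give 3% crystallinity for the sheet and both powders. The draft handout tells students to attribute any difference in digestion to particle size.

A quick reading would credit particle size with every difference, although grinding may also have changed the polymer.

**1. What can equal crystallinity conceal?**

Noncrystalline PET includes a mobile fraction that enzymes attack readily and a more resistant rigid fraction. Grinding can convert the first into the second, probably through frictional heat, without adding crystals. This could offset the benefit of finer particles.

**2. How can the existing curves reveal this?**

Only mobile chains produce the glass-transition step. Extend the baselines on both sides to its midpoint, avoiding peaks, and divide their gap in W/g by 0.167 K/s to obtain ΔCp. Then calculate mobile = ΔCp/(0.405 J/(g·K)) and rigid = 1 − crystallinity − mobile for each powder and the sheet.

**3. Suppose ΔCp were 0.38 J/(g·K) for the sheet and 0.28 for the fine powder. What would follow?**

The mobile share would have dropped from 94% to 69%, while the rigid share rose from 3% to 28%. If replicates confirmed this, the technician should grind fresh sheet, pre-frozen in liquid nitrogen and kept cold, and measure again.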